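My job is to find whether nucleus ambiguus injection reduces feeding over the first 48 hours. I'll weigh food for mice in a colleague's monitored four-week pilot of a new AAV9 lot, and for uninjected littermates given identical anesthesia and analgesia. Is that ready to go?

Drugs affecting appetite are the obvious worry, but both groups get the same ones.

I am also taking a brief look at animals dosed near vital circuits, and brief looks miss late harm. AAV in the ventrolateral medulla can cause sudden toxicity of unknown origin at two to three weeks, hence the advice to trace with three 50 nl injections diluted to 1–2 × 10¹² genomes/ml.

This lot might yet do that, which my colleague's pilot is there to discover. But my question closes on day two, and no later decline can change what was eaten by then. I'll weigh the food at baseline, 24 and 48 hours, and compare the groups as planned.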